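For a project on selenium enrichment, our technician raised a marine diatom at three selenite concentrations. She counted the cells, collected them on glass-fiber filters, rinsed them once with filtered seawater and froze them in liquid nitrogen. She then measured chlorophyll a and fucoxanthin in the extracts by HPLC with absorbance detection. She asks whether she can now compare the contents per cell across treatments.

She can go ahead. Filters and seawater rinses cause trouble when the measurement is intracellular selenium, because selenite left on the filter and cell surfaces gets counted as internal. That work calls for three centrifugal washes with 25 mM phosphate. Her analytes are pigments, and leftover selenite contributes nothing to their visible absorbance peaks, so her routine harvest is appropriate.

She should convert peak areas to concentrations using pigment standards, multiply by extract volume and divide by the number of cells filtered. Independent cultures should serve as the replicates.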